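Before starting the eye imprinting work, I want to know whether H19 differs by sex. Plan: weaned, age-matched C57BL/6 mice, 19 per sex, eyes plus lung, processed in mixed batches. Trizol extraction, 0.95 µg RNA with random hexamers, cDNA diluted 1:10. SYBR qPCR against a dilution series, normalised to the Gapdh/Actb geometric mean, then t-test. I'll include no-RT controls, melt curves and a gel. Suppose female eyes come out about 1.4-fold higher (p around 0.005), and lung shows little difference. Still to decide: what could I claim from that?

If this result proved wrong despite clean controls, I'd look first at dissection. H19 is abundant in skeletal muscle, so attached extraocular muscle could raise it without disturbing melt curves or no-RT wells. But females would need consistently more muscle across 19 animals per sex. With uniform trimming and mixed batches, I'd expect that mainly to add scatter.

I'd also consider the denominator, since a sex difference in Gapdh and Actb would masquerade as one in H19. Their geometric mean would need to be about 30% lower in female eyes, roughly half a cycle. That seems unlikely for two functionally different genes, and with equal RNA input I could check it in the existing Cq values.

So I'd claim that steady-state H19 RNA is about 1.4-fold higher in female than male whole eyes in C57BL/6 mice at this age, relative to these references, with no clear difference in lung. I'd test the sex-by-tissue interaction before saying that the effect differs between tissues. I couldn't claim relaxed imprinting, because total RNA doesn't distinguish more maternal expression from paternal activation. That needs an allele-specific assay in hybrids.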